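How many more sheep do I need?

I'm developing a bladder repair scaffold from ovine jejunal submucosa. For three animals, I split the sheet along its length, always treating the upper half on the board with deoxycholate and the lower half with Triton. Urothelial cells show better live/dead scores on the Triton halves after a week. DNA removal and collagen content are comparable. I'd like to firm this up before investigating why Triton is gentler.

Most people would add sheep and run a paired t-test. But your detergent always coincides with side, so more animals would simply reproduce any difference between sides.

In pigs, jejunal submucosa has adjacent smooth and wrinkled regions that your kind of cut can separate. Endothelial survival can differ between them by dozens of points, enough to invert a detergent ranking, while DNA and collagen checks look equivalent. That evidence is limited, and sheep tissue and urothelial cells need their own check. For now, your data cannot show that Triton is gentler.

Inspect your offcuts and photographs. On fresh sheets, remove the serosa, photograph any distinct regions, cut along their boundary, and record thickness and native DNA. Randomize pieces of each region to both detergents. If you see no regions, put both detergents on each side anyway.

After at least seven days, calculate Triton minus deoxycholate within each region of each sheep. Report means and confidence intervals across sheep, combining regions only if the differences agree. Comparing regions under one detergent will show whether location matters. Leave the chemistry until then.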